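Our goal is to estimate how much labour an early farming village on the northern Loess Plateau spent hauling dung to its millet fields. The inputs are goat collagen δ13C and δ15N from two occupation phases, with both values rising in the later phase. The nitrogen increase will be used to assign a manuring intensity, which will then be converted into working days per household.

Base the labour estimate on the observed δ15N increase minus D × (later C4 fraction − earlier C4 fraction), taking the fractions from δ13C. D is the natural excess of wild C4 over C3 herbs, provisionally 2.3‰ in semi-arid northern China and roughly 1–5‰ by species. Otherwise, goats browsing C4 weeds could be counted as people carrying dung. If the remainder is indistinguishable from zero, these data require no extra hauling. Because the offset is not found everywhere, verify it in local unmanured vegetation and include runs with D at and below zero.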